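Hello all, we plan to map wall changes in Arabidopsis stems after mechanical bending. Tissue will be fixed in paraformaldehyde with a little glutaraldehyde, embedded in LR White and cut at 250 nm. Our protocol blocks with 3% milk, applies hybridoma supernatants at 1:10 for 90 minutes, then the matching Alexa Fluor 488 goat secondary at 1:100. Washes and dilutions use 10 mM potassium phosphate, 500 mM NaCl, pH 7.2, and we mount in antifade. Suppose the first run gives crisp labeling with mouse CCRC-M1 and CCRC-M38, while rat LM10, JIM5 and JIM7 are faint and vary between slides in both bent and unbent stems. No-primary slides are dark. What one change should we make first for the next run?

Start with the tissue. Fixation, dehydration and resin could extract or hide wall polymers, but CCRC-M1 and CCRC-M38 label crisply, so xyloglucan and pectin have survived and are exposed at the cut face. Masking might explain weak LM10, but hardly a simultaneous loss of xylan and two pectin epitopes. Bending is an unlikely cause, since unbent stems behave the same way.

Next come the block and the primaries. Milk at 3% and supernatant at 1:10 for 90 minutes are ordinary conditions for these antibodies. One supernatant could have spoiled, but three together is less likely. Dark no-primary slides tell us that background is low, though they cannot tell us whether the rat antibodies bound.

Now consider an antibody that has reached its epitope. It must stay there through washing, the secondary incubation and more washing, and whatever lets go is poured away. Your buffer contains 500 mM NaCl, over three times the usual concentration. That suppresses background, but it can also weaken specific binding, which is often modest for carbohydrate antibodies. This buffer is customary for the CCRC series, whereas LM and JIM antibodies are usually used in ordinary saline. If their binding is marginal, small differences in wash time would leave different amounts on each slide, which fits your variability.

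The anti-rat secondary is the serious rival, because all three weak stains share it. However, it is matched and generously concentrated, and a poor bottle should give consistently dim slides more often than erratic ones. Finally, bleaching or trouble in the mountant should affect the mouse stains too, since they carry the same dye.

I would lower the NaCl to 150 mM in all washes and antibody dilutions, leaving everything else unchanged. Carry a few adjacent sections through the old buffer with identical timing and exposure, and repeat the no-primary control in the new one, since background may rise. I am moderately confident, because salt and the secondary both fit the split between mouse and rat, but salt better explains the scatter. I expect brighter, steadier rat labeling, and the paired sections will show whether that expectation holds.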